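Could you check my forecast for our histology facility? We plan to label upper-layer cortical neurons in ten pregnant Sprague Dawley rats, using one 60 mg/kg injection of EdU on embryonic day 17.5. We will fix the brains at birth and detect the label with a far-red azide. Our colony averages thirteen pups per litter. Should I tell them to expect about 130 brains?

Your forecast assumes that adding a reagent leaves general health untouched. Past some dose, a research tool starts injuring the organism that carries it. Microbiologists see this with reserpine, a drug-pump blocker whose customary dose also inhibits the growth of one mycoplasma species.

Your tool is EdU and your organisms are the fetuses, so you may get fewer than 130. Even a single injection above about 25 mg/kg can cut rat litter size, probably by damaging dividing cells. The evidence is too limited to say by how much, and injecting late is no assured protection.

Rather than adding dams, reduce the dose to 25 mg/kg. Litters are little affected there, and neurons are readily detected even at 10. Then quote 130 provisionally, and confirm it from the first deliveries.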